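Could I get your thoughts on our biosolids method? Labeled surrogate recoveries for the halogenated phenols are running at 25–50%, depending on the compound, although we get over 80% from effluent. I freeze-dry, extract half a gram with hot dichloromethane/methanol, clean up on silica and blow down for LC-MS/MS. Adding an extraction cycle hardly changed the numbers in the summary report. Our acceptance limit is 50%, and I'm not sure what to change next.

My first suspect is ion suppression, because biosolids extracts remain much dirtier than effluent after silica. Next come losses on the silica, then evaporation. The extra cycle changing little suggests more of the same extraction won't help.

One small batch will separate these. Take duplicate portions of one sample and add the surrogates before extraction, before silica, before blowdown or just before injection. Compare them with a solvent standard, and run a spiked sand blank alongside. A low final spike means suppression, while a drop between neighboring spike points locates a real loss. For a quicker clue, dilute an existing extract fivefold and see whether the dilution-corrected areas rise.

For suppression, dilute or reduce the sample to 0.1–0.2 g if sensitivity allows. Otherwise, add gel permeation cleanup to remove lipids, or use mixed-mode anion exchange to separate the phenols from neutral material.

For silica losses, collect and analyze a further, more polar fraction, such as 10% methanol in dichloromethane. Check the discarded load and wash too, because residual methanol can carry phenols straight through, and exchange into hexane before loading if so. For evaporation losses, use gentle nitrogen at 30–35 °C and stop at about 0.5 mL, since lighter halophenols are readily lost near dryness. Keep at least 50% methanol in the final solution so the hydrophobic ones stay dissolved.

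Also open the raw surrogate chromatograms over a wide time range, since the summary report hides shifted or extra peaks. A new peak found only in portions spiked before extraction suggests transformation by heat, so compare a room temperature extraction. If you measure 6'-OH-BDE 100, it and its label can convert to a slightly earlier peak, in which case sum both peaks in each channel and check accuracy with native spikes. If the loss is at extraction with no new peak, try rewetting the dried solids and adding about 1% formic acid to the solvent to release sorbed phenols.

If a few compounds still miss 50%, isotope dilution with matching labels may give sound concentrations. Demonstrate that with native matrix spikes, and flag the results as outside your recovery limit.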